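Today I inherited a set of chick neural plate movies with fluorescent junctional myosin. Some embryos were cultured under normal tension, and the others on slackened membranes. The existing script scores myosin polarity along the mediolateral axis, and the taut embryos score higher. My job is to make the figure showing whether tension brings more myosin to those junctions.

Plotting those scores could credit tension with recruitment when it merely turned bright junctions mediolaterally. I'll fit I(θ) = m + a·cos2θ + b·sin2θ to each cell's junction intensities, measuring θ from the mediolateral axis. Then I'll take A = √(a² + b²) cell by cell, average per embryo, and compare A and its rate of rise. Tilt, |½·atan2(b, a)|, gets its own panel. A change in tilt alone would suggest reorientation. The literature is divided, so I'll check both panels and their confidence intervals before writing the caption.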